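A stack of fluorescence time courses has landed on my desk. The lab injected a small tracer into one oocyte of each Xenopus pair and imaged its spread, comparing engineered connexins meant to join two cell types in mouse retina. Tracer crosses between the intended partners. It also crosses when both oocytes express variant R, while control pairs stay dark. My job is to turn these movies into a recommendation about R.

The tempting verdict is that R lacks selectivity. Yet the movies establish that only in frog oocytes, and confirming them by voltage clamp would leave the host unchanged. An engineered connexin can pair with itself there while showing no detectable self-coupling in mammalian cells. Nobody knows whether that is common, so my recommendation is to change hosts and measure again.

I will put R and its partner into HEK cells with Cx43 and Cx45 knocked out, and verify that both reach the membrane. I want electrical recordings, because a junction can pass ions while passing little dye. About ten dual patch recordings each should get me started on R with R, partner with partner, mixed pairs and untransfected pairs. I will compare currents at the largest voltage difference against the untransfected group using corrected rank-sum tests.

R goes back for engineering if it self-couples there. If only mixed pairs conduct and the uncertainty rules out consequential leakage, it proceeds to Cx36 and Cx43 docking checks, then same-variant controls in retina.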